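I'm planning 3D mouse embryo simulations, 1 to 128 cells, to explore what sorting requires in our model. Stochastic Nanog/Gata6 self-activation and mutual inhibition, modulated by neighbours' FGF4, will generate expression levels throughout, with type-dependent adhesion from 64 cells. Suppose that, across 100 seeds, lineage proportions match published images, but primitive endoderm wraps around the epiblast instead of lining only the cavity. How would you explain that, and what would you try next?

Let's separate choosing a fate from choosing a position. The Nanog/Gata6 circuit and FGF4 set how many cells of each type we get, while adhesion determines where they go. If epiblast is the more cohesive population, it minimises its exposed surface by forming a core, with primitive endoderm spread around it. Nothing in that rule distinguishes the cavity side from the trophectoderm side, so wrapping is the expected outcome.

Could our self-generated expression levels be responsible instead? They could alter the proportions, initial mixing and speed of sorting. To explain a one-sided layer, however, real starting levels would need to supply a strong spatial bias towards the cavity, whereas the early inner cell mass is largely a salt-and-pepper mixture. Our proportions already match, and the cells consistently segregate across 100 seeds. Changing the starting levels is therefore unlikely to change the geometry.

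We might also wonder whether 64 to 128 cells allows enough time. That would be persuasive if we saw scattered islands, but a coherent shell suggests that sorting has largely finished. Running longer at fixed cell number is a cheap check, and will probably just tidy the shell.

So we would conclude that our rules suffice for segregation but lack an effective positional cue. Next, we would represent the cavity and polar trophectoderm as mechanically distinct boundaries, or revise their interactions if they are already present. We would make epiblast contact with trophectoderm more favourable than endoderm contact, and give endoderm a lower tension at the cavity surface, mimicking apical polarisation. Testing each alone and then together, with the gene circuit unchanged, we would score cavity coverage and endoderm trapped against polar trophectoderm. We expect that boundary asymmetry to turn the shell into a layer, and would add position-dependent apoptosis only if stragglers remain.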